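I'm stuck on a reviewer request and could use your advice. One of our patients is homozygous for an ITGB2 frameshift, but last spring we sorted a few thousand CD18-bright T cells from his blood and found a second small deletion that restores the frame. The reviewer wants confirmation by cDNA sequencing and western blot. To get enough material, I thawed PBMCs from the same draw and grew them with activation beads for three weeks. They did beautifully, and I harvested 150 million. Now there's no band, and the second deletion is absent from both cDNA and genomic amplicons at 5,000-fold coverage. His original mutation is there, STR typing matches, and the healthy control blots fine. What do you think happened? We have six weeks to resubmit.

The revertant cells were almost certainly outgrown. They are often differentiated, CD28-negative CD8 cells that respond poorly to beads. Losing the second deletion from genomic DNA means the cells are gone, rather than silenced. An artefact in the original sequencing is less likely, and an independent sort will test that.

1. This week, stain the culture and uncultured PBMCs for CD18, CD3, CD8, CD28 and CD57, with the sorter booked so that no vial is wasted. Request a fresh bleed now, and check that your primers flank the second deletion.
2. Sort bright and negative cells directly into lysis buffer. A few thousand suffice for low-input RT-PCR. Include a no-RT control and span both mutations to show that they share a transcript.
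3. Titrate healthy T cells to find your blot's limit, starting from 5,000 to 200,000 per lane, then blot equal numbers of directly sorted patient cells. Choose an antibody recognising an epitope outside the altered stretch. A capillary western may help if numbers are low.
4. In parallel, order wild-type, frameshift and double-mutant constructs to express with CD11a in 293T cells for blotting and surface staining.

I would not stake the deadline on another expansion. If the patient blot is unachievable, ask the editor early to accept sorted-cell cDNA, flow cytometry and the reconstruction instead.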